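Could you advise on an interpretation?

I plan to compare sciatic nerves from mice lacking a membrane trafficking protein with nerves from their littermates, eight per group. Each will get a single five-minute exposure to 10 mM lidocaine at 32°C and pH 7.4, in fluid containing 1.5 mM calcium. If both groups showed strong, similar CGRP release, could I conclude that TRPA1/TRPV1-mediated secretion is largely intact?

**Reply**

An unchanged endpoint after a deletion always makes me ask whether another mechanism has filled in. For that, the stimulus must engage something capable of producing the signal by itself. Lidocaine does so at 30 mM, where channel-independent release, partly from internal calcium stores, combines with lower wild-type release to make knockouts look normal.

You are using 10 mM, however. Under your conditions, losing either channel removes over 90% of release and losing both abolishes it, so a strong response does mean working channels.

Yes, you could draw that conclusion, and the protocol can stay as it is. Subtract each nerve's baseline, compare the groups with a Mann–Whitney test, and report the difference with its uncertainty to show how large a partial defect remains possible.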